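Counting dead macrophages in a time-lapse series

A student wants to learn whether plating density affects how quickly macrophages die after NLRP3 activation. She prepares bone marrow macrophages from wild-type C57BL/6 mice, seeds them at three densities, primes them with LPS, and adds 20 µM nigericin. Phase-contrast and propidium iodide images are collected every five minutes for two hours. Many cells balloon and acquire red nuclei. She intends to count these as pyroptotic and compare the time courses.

Images like these arise when caspase-1 cleaves gasdermin D, whose fragments form pores in the plasma membrane. The cell swells, and propidium iodide enters and stains its nucleus.

Swelling can mislead when functional gasdermin D is missing. Such macrophages activate apoptotic caspases, yet nigericin may make them look necrotic, probably by disturbing osmotic balance. Classifying them calls for 5 mM ATP and the timing of caspase-3/7 activity relative to dye entry. Reports of this effect vary between laboratories, so anyone using deficient cells should check both triggers.

The student's cells are wild type. Their pore-forming pathway is intact, and nigericin is a suitable way to induce pyroptosis, so her plan stands.

In each frame, count the swollen cells with stained nuclei. Divide by the number of stained nuclei in an equal area of a detergent-permeabilized well seeded at the same density. Plot this fraction against time alongside an LPS-only control. Then compare the time to half-maximal death among densities, using independent macrophage preparations as replicates.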